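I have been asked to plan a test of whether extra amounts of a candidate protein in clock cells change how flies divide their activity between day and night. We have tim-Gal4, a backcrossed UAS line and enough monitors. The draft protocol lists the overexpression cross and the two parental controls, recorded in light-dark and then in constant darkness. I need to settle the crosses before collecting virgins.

Suppose the draft yields a shift. I couldn't tell whether this particular protein mattered, because tim-Gal4 can produce such shifts with unrelated proteins, and neither parent expresses a driven product. Normal period and rhythm strength wouldn't settle it, since the artifact can spare both.

So I need seven genotypes: driven candidate, lacZ and luciferase, their three UAS-only lines, and the driver alone, all matched and recorded together. I'll compare per-fly (day − night)/(day + night) activity, requiring my candidate to differ from both unrelated proteins and its parents. The evidence covers only tim-Gal4 males, so I'll gauge our own artifact by comparing the reporters with their parents.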